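OmpA, a protein anchored in the outer membrane of E. coli, often serves as proof that a protease has touched only the cell's exterior. It can survive even when a leaky envelope lets soluble internal proteins be digested, possibly because it is less accessible. Their disappearance is then mistaken for surface exposure.

The general point is that a treatment can overreach, and a durable control says little about more delicate components. We ask our users to apply this to jobs like the following.

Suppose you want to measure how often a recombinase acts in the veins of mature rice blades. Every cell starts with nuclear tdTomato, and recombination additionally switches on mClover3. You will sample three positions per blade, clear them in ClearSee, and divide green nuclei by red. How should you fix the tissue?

This ratio assumes that two different molecules withstand one extraction equally. Where they don't, selective loss passes for a real difference. ClearSee is your protease and tdTomato your OmpA, so bright red nuclei cannot vouch for the green. The bacterial loss inflates the result, but yours would lower it, making an efficient recombinase look poor.

Fix for the more demanding reporter. In rice blades, tdTomato needs just 1.5 hours, while mClover3 needs scraping and twice that time. Poor fixative penetration is a plausible explanation, though unproven. Give the upper surface two or three razor strokes and cut 5 mm segments into fresh 4% formaldehyde with 0.1% Silwet L-77. Hold them under vacuum for three hours at room temperature, cycling five times at the outset and every 15 minutes afterwards. Bring us live scraped and cleared pieces of a positive leaf first, so that we can check for loss of green signal.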